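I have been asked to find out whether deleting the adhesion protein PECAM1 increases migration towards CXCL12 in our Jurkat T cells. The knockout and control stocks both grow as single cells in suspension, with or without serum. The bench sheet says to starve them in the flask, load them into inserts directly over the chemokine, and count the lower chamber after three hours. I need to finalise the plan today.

Junctions can hold cells back in a transwell only if they exist when the gradient starts. With cells that form layers, fresh dissociation or sparse seeding can therefore make controls as mobile as knockouts, and I would starve them densely on the insert first. These Jurkat cells live singly in suspension, however, so harvesting destroys no junctions and waiting would build no layer. I will follow the sheet, load equal viable numbers straight over CXCL12, include wells without chemokine, and divide the knockout count by the control count within each run.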